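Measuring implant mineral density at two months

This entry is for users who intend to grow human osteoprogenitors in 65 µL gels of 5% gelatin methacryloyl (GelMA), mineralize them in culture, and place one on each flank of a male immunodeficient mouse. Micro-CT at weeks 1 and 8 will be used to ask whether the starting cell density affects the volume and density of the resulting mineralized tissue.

1. Obtain BMP-2 and fibrin glue before booking surgery. Without added BMP-2, these gels lose their mineral under mouse skin and form no bone. The signal is gone by roughly week 5, so the final scan would compare blanks.
2. Culture the gels for three days in growth medium with 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES. This makes implants given BMP-2 detectable by week 1, but it cannot keep the mineral there on its own.
3. Change to osteogenic medium, for one or four weeks of culture in total. Use one duration throughout so that the groups are comparable.
4. At implantation, load every gel with 22.5 µg BMP-2 in 40 µL fibrin glue as the starting dose. This step matters most, because subcutaneous tissue does not normally form bone, and BMP-2 recruits and differentiates the progenitors that build it.
5. Scan at weeks 1 and 8 with one threshold. Mineralized volume grows for about two months, so compare the cell densities at week 8, with every group given the same BMP-2 dose.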